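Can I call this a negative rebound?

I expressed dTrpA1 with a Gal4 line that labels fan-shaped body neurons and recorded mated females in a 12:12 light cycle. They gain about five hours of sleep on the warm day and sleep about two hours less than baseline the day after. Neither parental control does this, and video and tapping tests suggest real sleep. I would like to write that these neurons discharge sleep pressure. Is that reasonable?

Best answer: Not yet. You are assuming that the same cells cause both changes. Many brain drivers also label the ventral nerve cord, and cord cells can produce the later loss even when brain cells produce the gain. None of your checks says where the responsible cells are.

Remove cord expression with tsh-Gal80 and follow each phase separately. This works provided your target neurons do not express tsh.

1. Cross the driver to UAS-dTrpA1 and to a stock with both UAS-dTrpA1 and tsh-Gal80. Prepare driver-only and effector-only controls, each with and without Gal80.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical settings. The cord should go dark while the fan-shaped body stays labelled. Otherwise the behaviour will be ambiguous.
3. Record all genotypes together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Stay with mated females and 12:12 lighting.
4. For the warm day and recovery separately, calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline).
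5. Test directly whether Gal80 changes each effect. A p-value that stops being significant does not establish a change.

If the gain survives and the loss vanishes, brain neurons promote sleep, but the loss needs tsh-expressing cells, probably in the cord. Do not call that a rebound. Check that the gain is comparable, though, since weaker induction could shrink a true rebound. If both survive, homeostasis is possible but unproven. If both vanish, you cannot credit either to your target alone.

Surviving Gal80 does not single out the fan-shaped body. For that, activate other drivers that share the off-target pattern but lack your cells. Avoid substituting Cha-Gal80, which can erase both phases together.

The evidence for this separation is narrow, and real rebounds exist, so your line could go either way.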